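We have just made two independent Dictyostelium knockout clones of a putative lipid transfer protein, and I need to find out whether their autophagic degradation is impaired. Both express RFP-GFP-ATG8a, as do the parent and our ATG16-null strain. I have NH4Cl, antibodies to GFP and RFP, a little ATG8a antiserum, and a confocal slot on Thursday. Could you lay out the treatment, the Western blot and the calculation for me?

Build the experiment around the joined RFP-GFP fragment at about 54 kDa. In NH4Cl-treated Dictyostelium, this can be the autophagy-dependent product, with free GFP undetectable. Treating it as an intermediate and measuring 27 kDa could put all four strains near zero, hiding even the ATG16 defect.

1. Give all four strains 100 mM NH4Cl twice, for two hours each time. This slows lysosomal digestion and lets the product build up. Keep an untreated sample of each.

2. Work out the expected masses from your plasmid, linkers included. Run the lysates together and preserve everything from 20 to 100 kDa.

3. Assign the bands with your antibodies. The full reporter, around 70 kDa, should bind all three. The joined fragment should bind anti-GFP and anti-RFP only. Free GFP, if there is any, binds just anti-GFP.

4. On an unsaturated anti-GFP image, measure the two larger bands and subtract local background. For each lane, calculate fraction cleaved = 54 kDa signal / (54 kDa signal + 70 kDa signal).

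5. Look at 27 kDa. A blank there does not mean the assay failed. Add a band to both numerator and denominator only if your controls show that it requires autophagy.

6. Confirm that the treated ATG16-null strain scores below the treated parent, allowing for some residual cleavage. Then compare your treated clones with the parent. A reproducible decrease in both supports impaired degradation.

7. On Thursday, image live cells after the same treatment and calculate red-only puncta / (red-only + yellow puncta). The red-only ones are autolysosomes. As a rough guide, expect the ATG16-null value to be about a third of the parent's. Blot and microscopy should agree in direction, but the fold changes can differ.

The fraction cleaved is a suggested index for comparing strains, so do not present it as an absolute rate. The expected bands also rest on a single construct under this one treatment. If your pattern differs, let the parent and ATG16-null lanes establish which fragment to score.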